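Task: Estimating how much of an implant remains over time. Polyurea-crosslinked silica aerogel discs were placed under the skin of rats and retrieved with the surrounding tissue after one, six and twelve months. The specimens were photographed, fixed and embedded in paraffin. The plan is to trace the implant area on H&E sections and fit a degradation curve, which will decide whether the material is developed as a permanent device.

**Fault to expect:** Routine slides are likely to show a disc-shaped gap, making the curve suggest resorption that never happened.

**Cause:** This aerogel survives paraffin processing and sectioning, but readily detaches early in staining from poly-L-lysine, silane and Superfrost slides.

**Remedy:**

1. Request glass slides coated with egg albumin, which can retain it through H&E and coverslipping.
2. Cut at 5 µm and take spares, since the hard disc may slice unevenly.
3. Stain one trial section and one of unimplanted aerogel first, because evidence for the coating is limited.
4. Inspect both before dewaxing and after coverslipping. Absence at the first check suggests loss in cutting or transfer. Loss between checks means failed adhesion.
5. Fit the curve only to sections with retained implants, checking their dimensions against the retrieval photographs.

**If stained slides already show gaps:** Recut the blocks onto albumin. Where no block remains, enter the implant area as not assessable. Entering zero would turn a preparation loss into apparent degradation.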